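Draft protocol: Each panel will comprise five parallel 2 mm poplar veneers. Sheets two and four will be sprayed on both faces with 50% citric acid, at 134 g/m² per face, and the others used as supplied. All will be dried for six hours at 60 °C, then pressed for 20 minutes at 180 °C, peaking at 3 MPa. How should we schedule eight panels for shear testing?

Comments: Two-sided application invites a check, since a practice that suits conventional glues can fail with a binder that reacts with its substrate. In poplar bonded with citric acid alone, joints delaminate when two fully coated faces meet, though the cause is unknown. That requires coatings on adjacent sheets, and your sprayed sheets each lie between bare ones. All four joints already have one treated face against untreated wood, at the right dose, so keep the lay-up.

1. Spray the sixteen sheets as drafted.
2. Dry all forty veneers, heating the press towards the end of the six hours.
3. Allow 160 minutes of pressing, plus loading time.
4. Cool the panels and cut the shear specimens.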